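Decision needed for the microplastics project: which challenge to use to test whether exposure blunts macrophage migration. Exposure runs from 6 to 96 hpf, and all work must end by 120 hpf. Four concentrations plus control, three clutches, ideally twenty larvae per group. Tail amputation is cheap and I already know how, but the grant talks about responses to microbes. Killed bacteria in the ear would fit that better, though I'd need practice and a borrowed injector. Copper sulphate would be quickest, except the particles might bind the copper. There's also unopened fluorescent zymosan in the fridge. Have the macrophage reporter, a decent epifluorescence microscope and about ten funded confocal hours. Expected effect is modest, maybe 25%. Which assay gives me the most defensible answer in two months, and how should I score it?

I'd use tail amputation, because detecting a 25% effect needs your most consistent technique. It tests migration to injury, so add a smaller microbial experiment for the grant.

1. Pilot on controls to check timing and scatter. With a standard deviation around 40% of the mean, you need roughly 40 larvae per group, or 55 allowing for four comparisons, so use twenty per group per clutch.
2. Expose in several dishes per concentration. At 96 hpf, rinse and cut just beyond the notochord, alternating between coded groups.
3. Image by epifluorescence six hours after each cut, saving the confocal for tracking speed and directionality in a subset.
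4. Count macrophages within 150 microns of the wound, blind. Record total tail macrophages and body length too, since fewer cells or delayed development could mimic impaired migration.
5. Test for a dose trend using a negative binomial model, with clutch as a block and dish as a random effect.

For the microbial experiment, practise ear injections meanwhile, then compare control with your highest nontoxic concentration, including vehicle injections. Your zymosan suits this because you can see and exclude failed injections, provided its colour differs from the reporter and particles. Killed bacteria are better if the grant specifies bacteria. Count the vesicle plus a surrounding band, because at 96 hpf macrophages can gather around the ear with few entering. This may vary with the stimulus, so check where they collect in a pilot and fix the band's width before comparing groups. Skip copper, since binding could produce exactly the reduction you're looking for.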